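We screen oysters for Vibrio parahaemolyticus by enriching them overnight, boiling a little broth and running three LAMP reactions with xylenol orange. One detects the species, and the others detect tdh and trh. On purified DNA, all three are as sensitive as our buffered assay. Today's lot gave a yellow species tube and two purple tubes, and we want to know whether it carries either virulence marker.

Sensitivity was established only on purified DNA. Consider how yellow arises: amplification releases protons, which must drag the pH from about 8.5 to below 6.7. Oyster extract can slow amplification or absorb protons. Primer sets differ in strength, so one can make product yet stay purple while the species tube turns.

Each target therefore needs its own check. Spike target-free oyster with tenfold dilutions, enrich, extract, and compare colour with a gel and qPCR. A ladder from a purple tube reveals failed readout. Until a target matches qPCR in oyster, confirm its negatives by qPCR, including today's.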